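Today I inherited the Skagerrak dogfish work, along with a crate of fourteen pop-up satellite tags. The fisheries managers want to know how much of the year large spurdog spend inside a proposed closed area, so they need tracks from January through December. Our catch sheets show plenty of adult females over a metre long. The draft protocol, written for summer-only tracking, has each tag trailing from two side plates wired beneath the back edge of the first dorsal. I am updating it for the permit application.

Can I simply change the release date? No, because the drawing puts both wires in muscle alone. That is enough for a summer, but steel wire gradually migrates through such thin tissue. Shedding would probably begin around July, leaving the managers with little for autumn.

The change that matters is to anchor the forward wire in the cartilaginous base of the first dorsal spine. I will redraw both plates with their forward holes at that level. The instructions will say to drive a hollow needle crosswise just where the spine starts, feeling for the extra firmness and keeping off the spine proper and the backbone below. The other needle follows a parallel line through muscle at the back holes, and then the wires are pulled through and the cushioned plates fastened.

I cannot quote an insertion depth, as none has been worked out. I will request a metre-long bycatch carcass and confirm the clearance by dissection.

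The application should admit that this rests on little field experience. We will log why each short track ended and check any recaptured fish for wire movement.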